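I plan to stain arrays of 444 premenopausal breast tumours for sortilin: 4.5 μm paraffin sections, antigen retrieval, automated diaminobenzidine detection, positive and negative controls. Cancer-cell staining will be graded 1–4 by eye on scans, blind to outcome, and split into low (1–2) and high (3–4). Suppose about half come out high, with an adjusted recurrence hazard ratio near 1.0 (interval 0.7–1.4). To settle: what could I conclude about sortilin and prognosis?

The first thing I would weigh is how much scoring by eye could blur a real difference. Disagreement will mostly fall between grades 2 and 3, and blind errors tend to pull the hazard ratio towards 1. If 10–15% of tumours were misassigned, a true ratio of 2 would appear as roughly 1.6–1.7, still outside your interval. Hiding that effect would take errors in about a quarter of tumours or more, which is unlikely with a clear stain. A true ratio of 1.5 could, however, shrink to within your interval. A second reader on a subset would measure this.

The processing could also contribute colour of its own. Heat retrieval can unmask endogenous biotin, and blood-cell peroxidase oxidises diaminobenzidine. But biotin matters only with biotin-based detection, peroxidase is routinely blocked, and you are scoring only cancer cells. With clean negative controls on tumour tissue, neither plausibly accounts for half the tumours staining high.

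You could conclude that high versus low cancer-cell sortilin staining shows no evidence of independently predicting recurrence in this premenopausal cohort. The interval argues against a strong association, while allowing about 30% lower to 40% higher hazard, and somewhat more for true expression. It leaves open effects within subgroups and a biological role for sortilin.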